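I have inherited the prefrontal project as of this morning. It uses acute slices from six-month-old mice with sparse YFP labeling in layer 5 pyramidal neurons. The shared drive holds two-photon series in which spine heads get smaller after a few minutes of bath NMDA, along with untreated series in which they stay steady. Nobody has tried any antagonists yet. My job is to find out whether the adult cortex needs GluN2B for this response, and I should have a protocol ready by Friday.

My first impulse is to use Ro 25-6981, but what would a negative result mean? In young hippocampus, shrinkage depends on agonist binding and the GluN2B tail, and carries on without ion flow. Ro 25-6981 works allosterically, so spines can shrink normally with the current halved. Ifenprodil binds the same place. I need to compete with NMDA at the GluN2B glutamate site, which means conantokin-G.

I'll give slices 40 minutes in 2 µM peptide or vehicle and leave it on for the entire session. I'll pick about 15 spines across several segments, take a stack every 4 minutes, and collect 30 minutes of baseline. Then I'll add 20 µM NMDA for 3 minutes, unless the project has an established dose, and watch for an hour.

My volume estimate will be F/F₀, meaning integrated spine fluorescence, minus background and corrected for overall brightness, over its baseline mean. Drift could swamp this small effect, so any run whose fitted baseline moves more than 7% goes out. I'll compare the 50–60 minute values by mouse, budgeting eight or nine per group until I know the variance.

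Those numbers belong to CA1 at roughly 25–35 days, so I need a cortical pilot. I'll include D-APV, which ought to stop shrinkage, and MK-801, which ought not to. If MK-801 does stop it, this tissue probably needs current, and Ro 25-6981 becomes useful again.

If conantokin-G does nothing, I'll test the batch on field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Young CA1 should lose around two-thirds of its response, though that only demonstrates activity.

Even clear protection won't identify the assembly, since mixed GluN2A/GluN2B receptors are inhibited too and selectivity is only partly mapped. I'd confirm with GluN2B deletion. I won't substitute depression recordings, because inhibiting GluN2A reduces depression without saving spines.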